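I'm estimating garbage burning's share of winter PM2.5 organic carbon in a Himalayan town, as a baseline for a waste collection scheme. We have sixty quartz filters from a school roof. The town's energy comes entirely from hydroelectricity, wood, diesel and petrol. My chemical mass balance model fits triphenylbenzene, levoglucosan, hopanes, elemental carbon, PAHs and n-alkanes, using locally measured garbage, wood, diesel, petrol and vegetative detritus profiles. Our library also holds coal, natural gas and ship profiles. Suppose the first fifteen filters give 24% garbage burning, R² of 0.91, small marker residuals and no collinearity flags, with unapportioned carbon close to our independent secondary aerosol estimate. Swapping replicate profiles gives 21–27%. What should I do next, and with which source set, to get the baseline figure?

The first fifteen filters fit well, the marker residuals are small, and replicate profiles move the estimate by only three points either way. A good fit can still hide a wrong attribution, so I want to consider what else could supply each marker.

Triphenylbenzene mainly reflects burning plastic, whose share of garbage varies, but local profiles and their replicates address that reasonably well. Levoglucosan comes from paper and cardboard as well as wood, and the measured garbage profile should already include that contribution. It can also degrade in air, although cold weather and short transport distances should limit the loss.

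Hopanes trace lubricating oil, but coal smoke carries them too, along with PAHs and elemental carbon. That would matter if the town burned coal, but its energy supply excludes it, and the residuals give no hint of a substantial imported source. Natural gas and ships have no local basis either. Adding those profiles could improve the fit merely by giving the model more freedom, while diverting carbon from real sources.

Quartz collects organic vapours as well as particles, which can inflate measured carbon and lower the garbage percentage. However, the unapportioned carbon is close to the independent secondary aerosol estimate, leaving little sign of a large artefact or missing source. The school roof could catch a nearby chimney, but nothing reported suggests that, and the same site can serve for the later comparison.

The remaining weakness is that fifteen filters may not represent the winter, since inversions and burning episodes vary from day to day. The other forty-five address that directly.

I would analyse those filters and fit all sixty with the same five local profiles: garbage, wood, diesel, petrol and vegetative detritus. I would report the baseline as summed garbage carbon concentrations divided by summed measured organic carbon concentrations, with uncertainty covering both profile choice and daily variation. My one check would be to apply the same fit diagnostics to each new filter. I am confident in this source set, and expect roughly a quarter, though the full winter could shift that figure.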